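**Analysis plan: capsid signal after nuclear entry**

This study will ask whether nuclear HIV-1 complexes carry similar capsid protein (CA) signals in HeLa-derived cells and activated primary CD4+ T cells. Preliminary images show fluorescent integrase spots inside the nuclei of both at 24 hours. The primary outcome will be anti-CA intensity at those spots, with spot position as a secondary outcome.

Routine staining misses CA beneath the host protein CPSF6. Either PF74 or methanol uncovers it in HeLa-derived cells, but these T cells require both, so using just one would create a false difference.

Cultures will therefore receive 15 µM PF74 for 2 hours, or the shortest validated pulse, followed by formaldehyde and 10 minutes of ice-cold methanol. Any added cell type, including macrophages, will be piloted separately.

We will check nuclear spot counts against DMSO, since laboratories disagree about drug-induced disappearance. Position, capsid integrity and DNA exposure, which PF74 can alter, will come from drug-free samples.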